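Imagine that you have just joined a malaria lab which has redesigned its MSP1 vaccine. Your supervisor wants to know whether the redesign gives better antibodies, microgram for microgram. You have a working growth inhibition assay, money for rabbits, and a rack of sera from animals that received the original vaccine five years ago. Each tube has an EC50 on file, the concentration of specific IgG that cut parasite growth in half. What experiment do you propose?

I hope you propose giving the original vaccine again. It is tempting to let the rack stand in for that group, but two sets of rabbits on the same vaccine can be two- to threefold apart in potency. Thawing and remeasuring faithfully preserves that gap, and you have already normalized to specific IgG. We have only slender evidence on this, we don't know the cause, and your bias could go either way.

So take one batch of rabbits and randomize them to redesign, original regimen or negative control. Keep the facility, the period and the wait from final dose to bleed the same. That is your most important decision today.

How many do you need? Call the between-animal standard deviation of log EC50 s. With n per group, your confidence half-width is Student's critical t times s times the square root of two over n. Make that comfortably smaller than the log of an equivalence margin chosen in advance.

At the bench, quantify everything together on one tag-free antigen, and get from ELISA units to mass by regression against affinity-purified specific IgG. Titrate each animal's purified IgG, with groups balanced over the plates, and bring the old tubes along individually. In each well, specific IgG is total IgG times that animal's specific-to-total ratio. Fit a four-parameter logistic against log concentration and read off one EC50 per rabbit. An animal that never nears half inhibition gets a lower bound.

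Your answer is the geometric mean ratio between the two freshly vaccinated groups, with its confidence interval. Remember that missing significance doesn't prove them equivalent.

And the rack? Never pool it with your fresh comparator. Ask first whether it matches its own file, since a mismatch suggests drift or storage damage. If it does, ask whether it matches the fresh comparator. A gap there is your own evidence of a cohort or lot effect.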